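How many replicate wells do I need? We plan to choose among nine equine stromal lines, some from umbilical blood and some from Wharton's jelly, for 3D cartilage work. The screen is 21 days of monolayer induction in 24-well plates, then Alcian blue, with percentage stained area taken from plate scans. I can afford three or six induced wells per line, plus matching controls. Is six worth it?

Before choosing a number, ask what gets counted. Your threshold accepts any blue pixel, and a readout that accepts several sources overreports the one you care about. Replication just makes that bias more precise. RNA biochemists have this trouble when two folded forms unwind into the same product: however often they measure the product, they can't tell whether the form of interest opened at all.

Your two sources are matrix and cell bodies. After induction, lines that do badly in 3D can stain about as heavily as good ones, except that their blue is intracellular. Six scanned wells could leave you very confident in a poor line.

Put the effort into determining where the stain sits, and only then how much qualifies. I'd start with three wells per condition and several preselected fields in each, imaged blind at 10× and 20× with both brightfield and phase contrast. Call a field positive only if blue extends between or beyond cells. Subtract the positive fraction in controls from that in induced wells, keeping the well as your replicate. This score hasn't been validated for fine ranking, so call lines within replicate scatter tied, and settle those in 3D.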